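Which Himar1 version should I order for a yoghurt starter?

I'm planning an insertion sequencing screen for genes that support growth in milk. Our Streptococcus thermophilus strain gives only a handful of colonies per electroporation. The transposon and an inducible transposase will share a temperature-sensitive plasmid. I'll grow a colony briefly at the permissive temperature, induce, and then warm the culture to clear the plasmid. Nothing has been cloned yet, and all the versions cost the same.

Try hyperactive C9 (Q131R plus E137K) first. You want the most active enzyme your strain can carry until the library is made, and your schedule is short. Brief growth on temperature-sensitive plasmids can give tens of thousands of unique insertions with C9 in some other Gram-positive hosts. Starting with a weaker enzyme or an extra riboswitch could cost you insertions and cloning time.

Don't take colonies as proof of stability, though. Enzyme made before induction can wreck the donor or hit essential genes, and success elsewhere says little about your host or about prolonged passage. Rehearse the whole expansion, uninduced and under selection at the permissive temperature, next to an empty vector.

If the strain holds up, induce it, compare unique chromosomal junctions with an uninduced sample, and pool separate inductions until deep sequencing finds few new sites.

If transformants never appear or dwindle, while plasmids with only the transposon or only the transposase do fine, switch to E137K alone under both an inducible promoter and a riboswitch. Then repeat the rehearsal.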